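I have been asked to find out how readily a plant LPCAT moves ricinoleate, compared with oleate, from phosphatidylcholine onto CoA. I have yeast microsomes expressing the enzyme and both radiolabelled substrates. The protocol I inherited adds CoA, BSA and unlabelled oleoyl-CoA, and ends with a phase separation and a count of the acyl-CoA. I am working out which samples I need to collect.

I need the chloroform layer too. The yeast's thioesterases split ricinoleoyl-CoA some five times faster than oleoyl-CoA, and BSA shields only the oleoyl ester. Even with the unlabelled pool present, almost all my ricinoleate product will be free acid. I will isolate that by thin-layer chromatography, add its counts to the acyl-CoA in the aqueous layer and protein, and subtract the empty-vector total, treating oleate likewise. A phospholipase could fool me, so parallel tubes will get DTNB in excess over thiols to scavenge CoA. If both products nearly disappear, I can call the sum transfer.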